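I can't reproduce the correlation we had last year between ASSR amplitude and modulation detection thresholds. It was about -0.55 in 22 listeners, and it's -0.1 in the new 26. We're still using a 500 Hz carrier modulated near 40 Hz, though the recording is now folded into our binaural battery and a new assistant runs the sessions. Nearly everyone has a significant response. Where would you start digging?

Sampling variation is my first suspect. Those correlations don't differ significantly (p ≈ 0.10), and both fit a true value near -0.3, which takes about 85 listeners to detect with 80% power.

Overlay the scatterplots first, looking for influential listeners last year or a narrower range now. Next, check the staircases and watch a session, since changed instructions or practice can add threshold noise. Then check the ASSR's place in the battery, because drowsiness shrinks 40 Hz responses even when they stay significant. Confirm that level and ear presentation match too. If the ASSR now comes from trials with periodic interaural phase switches, a harmonic of the switching response can share its bin and may modestly inflate it, so recompute from diotic trials.

Split-half ASSR reliability and agreement between threshold runs should show whether either measure deteriorated. If one did, retest about ten listeners under the old protocol. Otherwise, pool the data with cohort as a covariate and report the weaker estimate.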